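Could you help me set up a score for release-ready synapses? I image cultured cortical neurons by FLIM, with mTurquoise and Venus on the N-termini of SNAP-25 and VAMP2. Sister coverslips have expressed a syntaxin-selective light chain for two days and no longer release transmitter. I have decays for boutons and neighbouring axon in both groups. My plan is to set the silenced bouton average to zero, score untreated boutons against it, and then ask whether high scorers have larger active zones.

Take your reference from the shaft beside each untreated bouton. Silenced boutons will probably still show about 12–16% binding, because SNAP-25 and VAMP2 stay associated without syntaxin. Binary complexes promoted by the active zone are the likely reason, although tethering could contribute. Cleavage mainly clears post-fusion cis complexes, which boutons and shafts share about equally. Your proposed zero would therefore subtract roughly the pool you want, leaving a score that tracks cis complexes.

1. Fit two exponentials, correct for incomplete decay, and take the normalised fast amplitude, A1, as the bound fraction.
2. Keep cells with matched, near-endogenous acceptor levels.
3. Calculate trans = A1(bouton) − A1(shaft), using shaft without docked vesicles and assuming that cis complexes have equilibrated. Expect about 10–14%.
4. Relate this difference to active zone size.

Use the silenced coverslips as a check. Their shafts should approach background, while their boutons stay near the untreated difference. Since those boutons cannot release, confirm readiness with a functional assay before giving your score that name.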